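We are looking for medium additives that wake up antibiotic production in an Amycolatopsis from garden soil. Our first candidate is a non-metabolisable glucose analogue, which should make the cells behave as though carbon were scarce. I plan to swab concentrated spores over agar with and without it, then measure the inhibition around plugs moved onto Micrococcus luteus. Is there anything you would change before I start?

Replace the swab with a counted inoculum of roughly 10³ viable spores per plate. Packed cultures can begin making antibiotics unaided, probably because they run out of food, so your untreated plates could already be doing what the additive should provoke.

This advice comes from ATP-drained Streptomyces, and even there laboratories report mixed outcomes. Verify it by growing treated and untreated cultures at 10³, 10⁴ and 10⁵ spores, then assess the additive where growth is dependable and untreated zones are small. Equal zones, especially at 10⁵, can mask chemical differences, so examine extracts by LC-MS before dropping the candidate.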